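A polymer chemist might assume that surplus crosslinker is harmless, since heating can remove it. Yet with 1,3-diaminopropane and acetoacetate-bearing chains, a surplus lowers the softening temperature. Linkers probably curl into rings, using up sites without joining chains, while nitrogen content still looks right. Oversupply can give the expected composition without the intended structure.

**Worked case.**

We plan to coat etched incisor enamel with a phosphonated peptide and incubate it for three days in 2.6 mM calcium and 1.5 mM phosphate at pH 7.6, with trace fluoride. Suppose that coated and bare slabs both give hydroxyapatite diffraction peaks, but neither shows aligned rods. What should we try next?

Building material is being supplied generously, and an excess can feed a rival reaction. Dissolved mineral stands in for the linker, disordered deposits for the rings, and diffraction peaks for the reassuring nitrogen content. In strongly supersaturated buffer, spontaneous precipitation probably overwhelms even a capable template, so redesigning the peptide now could waste a working one. Unlike the polymer, however, this system probably needs slower deposition, and correcting a ratio is unlikely to be the answer.

Keep the peptide and change the medium. Repeat in artificial saliva, replaced daily, for about six days, alongside bare and unmodified-peptide slabs. Simply halving the buffer's concentrations may not stop precipitation. Judge the coating by aligned crystals continuous with the enamel in cross-section, and by hardness recovery, calculated as (treated − etched)/(sound − etched).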